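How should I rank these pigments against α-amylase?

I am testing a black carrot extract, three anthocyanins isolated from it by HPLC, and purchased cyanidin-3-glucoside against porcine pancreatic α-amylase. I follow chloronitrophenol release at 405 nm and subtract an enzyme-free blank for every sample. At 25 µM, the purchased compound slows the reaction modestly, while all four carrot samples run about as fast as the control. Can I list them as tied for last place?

Best answer: Leave them unranked until you have measured their rates without light. Black carrot preparations, including HPLC isolates, can inflate apparent chloronitrophenol release. You would expect only about 10–25% inhibition from a cyanidin glycoside at 25 µM, and the bias, though unquantified, seems large enough to erase that.

One unproven explanation is that co-purified compounds make the product absorb more strongly. Your blanks contain no product, so they would miss this.

The deciding experiment is single-injection isothermal titration calorimetry:

1. Equilibrate about 1 mM substrate in the cell at 37 °C, with or without 100 µM anthocyanin. Include your purchased reference, and verify that the concentrations match.
2. Inject enzyme once, to about 5 nM. Record baseline-corrected power P(t) until it returns to baseline, choosing an enzyme amount that lets inhibited runs finish.
3. Integrate to get cumulative heat Q(t) and total heat Qtot, which should be similar to the control's.
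4. With starting substrate concentration S0, calculate the rate v = S0 × P(t)/Qtot and the remaining substrate S = S0 × (1 − Q(t)/Qtot).
5. Plot v against S. An inhibitor lowers the initial power and lengthens the reaction.
6. Repeat at 25 µM to rule out a simple dose effect. If only calorimetry shows inhibition there, rank by calorimetry.

While you wait for instrument time, check the optical readout. Equilibrate the pigments at assay pH for an hour, staying at or below about 50 µM so their color does not swamp the signal. Measure chloronitrophenol standard curves with and without each preparation at matched pH. If the slopes differ, convert each rate with its matching slope. This correction has not been validated, so it cannot replace the heat measurement.

Results vary between labs, and your samples could really be inactive, so let your own paired measurements decide. A ranking at one concentration will not give you inhibition constants or a mechanism.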